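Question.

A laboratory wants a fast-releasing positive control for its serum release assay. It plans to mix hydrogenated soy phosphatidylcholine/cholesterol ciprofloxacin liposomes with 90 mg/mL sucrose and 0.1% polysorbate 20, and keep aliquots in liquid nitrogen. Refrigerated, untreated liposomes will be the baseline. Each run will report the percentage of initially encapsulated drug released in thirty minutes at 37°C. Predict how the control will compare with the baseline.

Model answer. The control and baseline differ in physical history as well as in an additive. When processing changes the state of a cargo, that change can outweigh the additive's intended effect, because only dissolved material drives outward diffusion.

Here, freezing crystallises the ciprofloxacin inside the control vesicles. The surfactant mainly increases the drug already free at time zero, to about 15–20%, and the reported measure excludes this burst. The baseline should release nearly half its encapsulated drug and the control only about a fifth. The supposedly fast control will thus be the slow one, and sound runs could be rejected.

Swapping surfactants is unlikely to help. Brij 30 tolerates freezing but likewise mainly adds a burst. Polysorbate 80, although closely related to polysorbate 20, agglomerates the lipid even in sucrose, and why it does so is unknown. The laboratory should instead make its positive control from unfrozen stock, adding 0.2–0.4% polysorbate 20 under hypotonic conditions, and verify it against the baseline before setting acceptance limits.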